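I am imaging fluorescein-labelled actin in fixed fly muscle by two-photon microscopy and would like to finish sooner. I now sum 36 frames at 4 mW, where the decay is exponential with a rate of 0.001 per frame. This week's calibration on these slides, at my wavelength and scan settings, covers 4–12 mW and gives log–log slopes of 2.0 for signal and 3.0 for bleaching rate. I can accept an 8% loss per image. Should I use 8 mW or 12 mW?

Use 8 mW and nine frames. The familiar calculation, with signal rising as power squared and bleaching as power cubed, is right for your slides.

That calculation misleads when the cubic exponent is borrowed from another dye. Fixed DAPI excited near 590 nm, for example, appears to bleach with an exponent no higher than 2, so a cubic assumption would discourage a useful increase in power. Your exponents come from your own preparation and cover both proposed settings, so you can use them directly.

1. Take the ratio r of the new power to the old. It is 2 for 8 mW and 3 for 12 mW.
2. Divide the frame count by r² to keep the photon count constant. You need nine frames at 8 mW or four frames at 12 mW.
3. Multiply the bleaching rate per frame, k, by r³. This gives 0.008 at 8 mW and 0.027 at 12 mW.
4. Multiply each rate by its frame count, N. The product kN is 0.036 at present, 0.072 at 8 mW and 0.108 at 12 mW. Bleaching dose per finished image therefore grows in direct proportion to power.
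5. Convert each dose to a fractional loss with 1 − exp(−kN). You now lose about 3.5%, and you would lose about 6.9% at 8 mW or 10.2% at 12 mW. Only the lower of the two new settings meets your 8% limit.
6. Set 8 mW at the specimen, keep the wavelength, zoom and dwell time as they are, and look over the first finished images for the expected counts and intact actin structure, as you would after any change of settings.

This cuts scanning time to a quarter. Going to 12 mW would save only five more frames per image and would take you over your limit, so start the series at 8 mW.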